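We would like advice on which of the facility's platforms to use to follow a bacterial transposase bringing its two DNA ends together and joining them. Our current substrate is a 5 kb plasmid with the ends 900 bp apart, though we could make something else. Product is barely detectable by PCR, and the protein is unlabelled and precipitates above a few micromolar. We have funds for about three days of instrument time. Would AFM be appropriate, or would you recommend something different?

I would use tethered particle motion, if available, to follow the ends coming together, and measure joining separately by qPCR. It works with unlabelled protein at nanomolar concentrations and shows loops forming and breaking in real time. AFM gives only snapshots in routine use, and your product is probably too rare to find by either method, although pairing may be much commoner.

Make a linear substrate of about 1.5 kb by PCR, keeping the 900 bp spacing, with biotin at one end and digoxigenin at the other. Spend one day titrating roughly 1 to 300 nM protein, one recording with and without magnesium, and one on repeats and a control with a single transposon end. Shortening that survives an SDS wash suggests a covalent change, provided your attachments tolerate the wash.

Before booking, confirm binding by gel shift and compare linear and supercoiled donors by PCR, cutting the plasmid once in the backbone before adding protein. Supercoiling helps several transposases pair their ends, but it can suppress joining by a copy-out/paste-in enzyme, so the uncut plasmid might be why your product is scarce. How widely this applies is uncertain, so let the comparison decide. If supercoiling is required, AFM on the plasmid is the better choice, or magnetic tweezers if the facility already runs them routinely. For AFM, start with about 1 nM DNA on mica and include protein-free samples, since plasmid crossovers resemble paired ends.

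If binding is doubtful, spend half a day on mass photometry first, using 10 to 50 nM protein and short end duplexes, to see whether a complex containing two ends forms.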